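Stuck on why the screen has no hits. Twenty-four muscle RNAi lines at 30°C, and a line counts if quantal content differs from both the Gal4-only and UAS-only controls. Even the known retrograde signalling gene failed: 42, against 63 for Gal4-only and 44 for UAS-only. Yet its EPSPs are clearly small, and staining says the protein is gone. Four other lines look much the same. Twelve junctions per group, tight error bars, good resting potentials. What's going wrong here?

Your hit rule is probably discarding real hits. At 30°C, a muscle driver alone can shrink minis, and the synapse compensates by releasing more. So 44 is probably normal and 63 already compensated. Block that compensation and quantal content falls back to the UAS-only value, while minis stay small, giving your small EPSPs.

Driver effects vary, so check your existing recordings. Gal4-only should have smaller minis than UAS-only but similar EPSPs, and the five knockdowns should keep those small minis. Plot the UAS-only values for all 24 lines and compare with the background strain at 30°C. If UAS-only is below that strain, consider two other explanations:

1. The hairpins are leaking without Gal4, especially if only these five are low. Stain the known gene's UAS-only larvae alongside Gal4-only and knockdown larvae, using identical settings. Rearing at 25°C may reduce leak. Gal80ts won't help, because it only blocks Gal4.
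2. The RNAi lines share a background or insertion site that lowers release. The fix is a control from the same library and landing site, such as a luciferase or mCherry hairpin, crossed to your driver. If your UAS-only animals are homozygous stock larvae, outcross them so that they also carry one copy.

Rescore all 24 against Gal4-only, correcting for multiple comparisons, and keep UAS-only as a leak check rather than a veto. Express mini size and quantal content as ratios to Gal4-only, m and q. Full compensation gives q near 1/m, whereas m near 1 with low q suggests lost compensation or reduced baseline release.

Treat the four similar lines as candidates, since heat itself can make compensation fail when receptors are impaired. Retest them and the known gene at 25°C, alongside the background strain and the driver with a control hairpin, using at least six larvae each. Verify knockdown, because cooling weakens Gal4, and check input resistance and bouton number. Use the control hairpin as your baseline from then on, and prefer 25°C if knockdown suffices.

Some retrograde genes only matter during a homeostatic challenge, and the driver may provide less of one at 25°C. So test with philanthotoxin too, first showing that your controls compensate under the same conditions. Confirm surviving candidates with an independent hairpin or a mutant.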